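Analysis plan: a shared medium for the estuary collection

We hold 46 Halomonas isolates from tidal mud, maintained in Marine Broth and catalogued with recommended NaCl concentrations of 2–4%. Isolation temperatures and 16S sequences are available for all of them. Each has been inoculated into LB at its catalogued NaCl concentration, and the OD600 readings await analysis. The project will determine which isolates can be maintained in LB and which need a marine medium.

No isolate will be classified as needing marine medium from the existing readings. Salt requirements depend on the base medium and are often higher in LB, so testing only the catalogued concentration would overcount dependent isolates. We expect additional NaCl alone to recover most low-salt failures.

1. The primary medium for every isolate will contain 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, including any salt in the premix. A fallback with 20 g total NaCl will run in parallel, because some strains prefer it. Neither will be supplemented.
2. Incubation will be at 28 °C or 37 °C, whichever is closer to the isolation temperature.
3. Precultures will be started from frozen stock in each test medium, with Marine Broth as the viability control. Failure will be scored only after 14 days, and only if the control grows. Earlier negatives at catalogued NaCl must meet the same standard.
4. Triplicate curves will start at OD600 0.05 and continue to stationary phase, usually two to six days. Each medium and salt level will have its own blank.
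5. Growth rate will be the slope of ln(blank-corrected OD600) against time over at least two hours of exponential growth.
6. Rate and maximum OD600 will jointly determine the assigned salt level, since similar rates can conceal different yields. Assignments will be made individually because 16S relatedness is a poor guide.
7. Every rescue will be confirmed by subculture in the same medium, and recorded as a medium and NaCl concentration together.

Isolates failing at catalogued, 2% and 8% NaCl will remain in Marine Broth. We will report a mineral or nutrient requirement only where adding that component restores growth. Intermediate salt levels or magnesium might also work, and successful transfer will not be taken to mean growth equal to that in Marine Broth.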